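A pass mark designed around ordinary successes will keep failing the unusual ones.

Microbiologists who sort gut bacteria with a sugar-binding protein often discard species undetected in the unsorted sample. Sorting can raise rare cells above the detection limit, so this tidy filter removes some real binders.

Analysts of single-cell genomes may require every read from a chromosome to support a deletion. Misaligned reads sometimes look normal, so true deletions are dropped. Both filters demand something that a real case can lack.

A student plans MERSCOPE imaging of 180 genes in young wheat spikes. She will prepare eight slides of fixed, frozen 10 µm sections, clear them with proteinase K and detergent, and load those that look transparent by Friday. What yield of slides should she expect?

Her plan also screens on one compulsory trait, so any sound material without it will vanish untested.

| Requirement | Real case excluded |
|---|---|
| Detected before sorting | Rare binder |
| Unanimous reads | Deletion with a misaligned read |
| Transparent section | Usable wheat tissue |

She may get none, and wrongly conclude that clearing failed. Wheat sections remain visible, probably owing to their cell walls, yet can image well. She should drop transparency as a test.

- Before hybridization, compare autofluorescence at matched settings before and after 3–8 hours of photobleaching.
- After embedding, digest for one day at 47 °C, then hold without enzyme for one to four days at 37 °C.
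- On the run day, recheck background, bleach three more hours if it is high, and stain. Load when it has fallen and DAPI shows distinct nuclei.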